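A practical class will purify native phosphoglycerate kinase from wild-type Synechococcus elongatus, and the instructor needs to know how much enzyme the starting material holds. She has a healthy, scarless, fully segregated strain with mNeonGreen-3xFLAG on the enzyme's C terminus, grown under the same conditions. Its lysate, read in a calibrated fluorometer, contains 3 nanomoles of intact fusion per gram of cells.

Question 1: How much enzyme should she expect in wild-type cells?

She should expect about 6 nanomoles per gram. Divide the measurement by the tagged-to-wild-type ratio, provisionally 0.5 for this organism and tag.

Question 2: Why is 3 probably too low, despite calibration?

Even scarless tagging tends to halve the amount of protein here, core enzymes included. Calibration only counts what remains.

Question 3: How certain is the doubling?

Evidence is sparse, and some proteins may lose nothing. She can check by comparing shared native peptides in matched tagged and wild-type lysates by mass spectrometry.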